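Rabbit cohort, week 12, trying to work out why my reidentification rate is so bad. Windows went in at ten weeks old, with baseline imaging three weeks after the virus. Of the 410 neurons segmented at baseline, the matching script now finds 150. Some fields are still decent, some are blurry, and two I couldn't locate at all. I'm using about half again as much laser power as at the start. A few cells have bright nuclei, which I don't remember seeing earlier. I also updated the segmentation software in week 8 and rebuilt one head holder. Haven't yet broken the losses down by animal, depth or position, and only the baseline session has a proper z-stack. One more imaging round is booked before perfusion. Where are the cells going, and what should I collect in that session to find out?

My best bet is that most cells are still there, hidden by tissue regrowth or displaced as the rabbits grew. The suspects, in order, are:

1. Thickened dura, new membrane or bone would explain the blur and extra power. I'd expect blurred vessels too, and a wider gap between glass and cortex. Future windows should sit snugly against the brain, ideally in older animals.
2. Growth or the rebuilt holder may have changed the imaging plane, or carried the two missing fields under the rim. Sharp vessels with matches confined to one strip would suggest tilt, which reslicing a stack can fix.
3. The software may be missing visible cells, in which case I need one version throughout and nonrigid registration.
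4. Bright nuclei suggest overexpression, but a few can't explain 260 losses. I'll exclude those cells and lower the dose next time if they're spreading.

Before the session, I'll rerun baseline and week 12 through the same software and hand-match about 50 lost cells, which is the quickest way to separate matching failures from invisible cells. Then I'll split losses by animal, holder, depth and distance from the window edge. A step at week 8 implicates the software, while losses creeping inward suggest regrowth.

In the session, I'll collect these in order:

1. I'll photograph each window and its vessels, level it to the objective, and measure power at the sample.
2. I'll inject intravenous fluorescent dextran in a spare color and tile the window, finding the missing fields by their vessels.
3. I'll take stacks in 2 µm steps from the glass to 100 µm below each field, including second harmonic signal for collagen.
4. I'll record each field at baseline settings and current power, including a few minutes of activity.

At perfusion, I'll mark the window outline on the cortex and keep the dura and bone. Healthy labeled neurons beneath the lost fields would point to lost optical access, while neuronal loss with gliosis would mean real damage.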